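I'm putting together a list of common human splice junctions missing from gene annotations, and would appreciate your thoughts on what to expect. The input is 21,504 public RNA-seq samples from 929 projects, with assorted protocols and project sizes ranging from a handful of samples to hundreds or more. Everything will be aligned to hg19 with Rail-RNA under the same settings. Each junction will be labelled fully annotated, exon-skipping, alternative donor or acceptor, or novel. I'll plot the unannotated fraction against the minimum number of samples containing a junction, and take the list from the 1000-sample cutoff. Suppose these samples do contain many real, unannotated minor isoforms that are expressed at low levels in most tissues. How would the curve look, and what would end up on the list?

Starting in the cell, a minor isoform may be degraded by nonsense-mediated decay, left in the nucleus or missed by poly(A) selection. What survives must then yield a read spanning the junction with enough sequence on both sides to align. These losses make detection patchy, but could they empty your list? A thousand samples is only 4.7% of the collection, so an average of roughly 0.05 aligned junction reads per sample can suffice. Many broadly expressed minor isoforms will clear that, although the rarest and those in repetitive sequence will be left behind.

Library preparation and alignment can also add junctions through template switching or misplacement. Most such calls are sporadic and fall away as the cutoff rises. Some recur, but splice-motif requirements limit them, and they are unlikely to rival the real isoforms you describe.

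At the counting step, samples from one project aren't independent, so a protocol-specific junction could look widespread. However, your average project has about 23 samples. Even one with 500 supplies only half the required support, and one exceeding 1,000 would need to show the junction in a large share of its libraries. That could explain a few entries, whereas isoforms expressed in most tissues will collect support across many projects. Reporting project counts beside sample counts will expose the exceptions.

I expect the curve to start very high, with most distinct junctions unannotated, drop steeply, and then decline more slowly, approaching zero only when you demand detection in most samples. At 1,000 samples, a substantial minority should remain unannotated, very roughly 10 to 30% depending on the annotation. Your list should mainly contain real, low-abundance junctions seen across many projects, dominated by alternative donors or acceptors and exon skipping, with relatively few having both ends novel. The cutoff is suitable for that purpose, though inclusion shows reproducible splicing and does not establish function.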